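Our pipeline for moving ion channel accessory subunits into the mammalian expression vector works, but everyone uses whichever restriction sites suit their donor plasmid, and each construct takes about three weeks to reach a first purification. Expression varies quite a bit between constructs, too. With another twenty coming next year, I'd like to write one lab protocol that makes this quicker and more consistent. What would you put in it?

I'd standardize on one backbone and one Gibson cloning junction, since mixed restriction sites change the Kozak context and linkers, which may explain some of the variation.

- Fix the promoter, Kozak sequence and cleavable GFP and Twin-Strep tags. Offer both tag orientations to protect signal peptides and lipidation sites, plus an untagged version.
- Order inserts as synthetic fragments with standard overlaps, and sequence whole plasmids. Keep the native second residue and drop donor bases before the ATG, which can sometimes shift initiation downstream.
- Screen 2 mL cultures at 48 hours by fluorescence size exclusion or in-gel fluorescence, alongside a reference construct. For untagged subunits with an early internal methionine, compare gel mobility with a control starting there, since truncated protein can still assemble yet lose regulation.
- Specify cell passage, density and transfection conditions, starting at 1 µg DNA and 3 µg PEI per mL.
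- Rescue poor expressers at 30 °C or by coexpressing the channel.

Pilot it on three existing constructs, aiming for two weeks. With twenty coming, get a quote for ready-cloned synthesis too.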